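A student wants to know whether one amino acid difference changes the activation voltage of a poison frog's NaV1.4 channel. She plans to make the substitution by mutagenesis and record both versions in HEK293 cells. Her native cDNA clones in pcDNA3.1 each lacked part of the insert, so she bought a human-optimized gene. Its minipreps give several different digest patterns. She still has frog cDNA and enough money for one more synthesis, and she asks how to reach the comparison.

**1. Should she begin mutagenesis on her best clone, or buy another optimized gene?**

Neither is a dependable route. Both versions appear to rearrange in E. coli, and mutagenesis requires further bacterial growth, so an apparent effect of the substitution could come from damage elsewhere. Ordinary optimizers aim for expression and may retain or create repeats or cryptic bacterial promoters, although the actual cause is unknown. She can cheaply screen more colonies at 30 °C in a strain for unstable DNA, but she should prepare a redesign meanwhile.

**2. What should she spend the synthesis money on?**

If independent clones keep rearranging, she should order the same protein encoded by DNA as unlike the original as possible.

First, she sequences PCR products from the cDNA directly, so that bacteria cannot corrupt her reference. Second, she replaces each codon with the synonym that differs at the most bases, breaking ties away from the failed commercial version. Third, she removes any new repeats, promoter-like motifs, extreme GC content and runs of rare codons. Fourth, she calculates identity as matching bases divided by coding length, selects the lowest practical value and confirms that the translation is unchanged. Finally, she orders the gene with the supplier's optimization switched off, because it could undo her choices.

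**3. When can she trust the comparison?**

Support for this remedy is qualitative, comes from two related genes in one vector, and gives no safe identity threshold. She must therefore confirm that her own plasmid survives regrowth before making the substitution. She then digests and fully sequences each preparation of both versions intended for transfection, and records them alongside mock-transfected cells. Intact frog constructs may give only a fraction of the current of human NaV1.4, so small currents do not prove rearrangement. Once both sequences are correct and the currents clearly exceed background, she can compare activation midpoints.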